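**Timing the harvest of KCl-stimulated fly brains**

When measuring activity-induced mRNA in dissected adult Drosophila brains, harvest after 90 minutes of high KCl. At 60 minutes, the activity markers hr38 and sr rise only about twofold, and most induced genes are stress genes. At 90 minutes, expect nearly three times as many induced genes, with larger changes.

A 60-minute harvest works for optogenetic or thermogenetic firing in living flies. Even in dissected brains, these stimuli raise several shared activity genes about as much in 60 minutes as KCl does in 90. The lag therefore depends at least partly on the stimulus, but why KCl needs longer is unknown.

Waiting is only a partial remedy. Even at 90 minutes, hr38 and sr respond less than in living flies stimulated by the other methods, and the gene list is largely different.

This timing applies to whole-brain mRNA. It is not established for larval brains or sorted neurons, nor is it known whether incubating beyond 90 minutes helps.

1. Dissect 8–10 intact brains per condition from roughly week-old adults. Use saline containing, in mM, 108 NaCl, 5 KCl, 2 CaCl2, 8.2 MgCl2, 4 NaHCO3, 1 NaH2PO4, 5 trehalose, 10 sucrose and 5 HEPES, at pH 7.5 and 265 mOsm.
2. Transfer the brains to the same buffer made with 28 mM NaCl and 85 mM KCl.
3. Harvest freshly dissected controls, and keep others in normal saline for the full incubation. Comparison with time zero alone cannot separate the effects of KCl from those of incubation.
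4. Extract RNA at 90 minutes.
5. Cross-check candidate genes with a second stimulus as one way to identify general activity responses. A gene that fails may still be a real, stimulus-specific response.

Before sequencing, measure hr38 and sr by qPCR after 0, 60 and 90 minutes in KCl or saline. If induction over saline is greater at 90 minutes, use 90; if already as strong at 60, use 60. If saline raises them equally, improve handling or stimulate living flies. If nothing rises, check the buffer and depolarization. Without qPCR, use 90.

If you need a large marker response, use living flies expressing ChR2-XXL in all neurons, where hr38 rises roughly a hundredfold and sr tenfold. Feed them 0.4 mM all-trans-retinal food for one day in darkness, give 30 seconds of blue light in 5 ms pulses at 10 Hz, and harvest after another 60 minutes in darkness.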